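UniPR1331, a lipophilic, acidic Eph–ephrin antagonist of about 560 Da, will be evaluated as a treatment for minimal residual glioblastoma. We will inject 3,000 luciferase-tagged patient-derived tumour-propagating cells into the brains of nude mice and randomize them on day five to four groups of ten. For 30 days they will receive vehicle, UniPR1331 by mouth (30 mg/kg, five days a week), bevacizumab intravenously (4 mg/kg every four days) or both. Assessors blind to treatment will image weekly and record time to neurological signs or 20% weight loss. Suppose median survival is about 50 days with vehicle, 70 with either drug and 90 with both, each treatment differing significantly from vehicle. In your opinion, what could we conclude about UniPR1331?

Let's follow a dose. It is absorbed from the gut, probably binds heavily to albumin, and reaches brain capillaries mostly as a fairly large anion. On day five, our tumour cells are a small deposit behind a largely intact barrier, so we might worry that they never see the drug. But exclusion would have to erase the benefit to mislead us, and we have a 20-day gain. Enough compound is acting somewhere useful, whether on tumour cells, through increasingly leaky vessels, or on endothelium directly exposed to blood. We just cannot infer that it crosses an intact barrier.

Now let's follow the cells. They experience daily pulses, weekend gaps and then no dosing after about day 35. Survivors have weeks to regrow before the mice reach an endpoint. Could we be measuring something other than tumour control? Bevacizumab can postpone signs by reducing oedema, and our compound might too, but that is unlikely to explain a benefit lasting some five weeks after dosing stops. Slower growth is the likelier explanation, and weekly luminescence lets us check it.

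We can conclude that oral UniPR1331 is active in this model of low-burden glioblastoma, extending median survival by about 40%, similar to bevacizumab. The combination's 40-day gain looks roughly additive, although claiming superiority over either drug requires those direct comparisons. This supports further development as a treatment that delays progression, without yet establishing synergy, eradication or an Eph-dependent mechanism.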